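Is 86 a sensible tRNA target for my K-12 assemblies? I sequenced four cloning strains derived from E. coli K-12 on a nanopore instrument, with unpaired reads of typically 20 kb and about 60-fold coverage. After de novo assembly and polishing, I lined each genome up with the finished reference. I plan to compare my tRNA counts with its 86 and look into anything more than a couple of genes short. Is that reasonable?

Yes, go ahead. A much lower target is needed when unpaired reads are only a few hundred bases long, because tandem arrays and rRNA operons then break contigs and can vanish whole, removing about half the tRNAs. Your 20 kb reads comfortably span those loci, so you should recover nearly all 86 and need subtract nothing. Run the same predictor on the reference and your assemblies, then compare the counts directly. If one falls short, align it to the reference and inspect the reads at the missing loci for an assembly error or a real deletion.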